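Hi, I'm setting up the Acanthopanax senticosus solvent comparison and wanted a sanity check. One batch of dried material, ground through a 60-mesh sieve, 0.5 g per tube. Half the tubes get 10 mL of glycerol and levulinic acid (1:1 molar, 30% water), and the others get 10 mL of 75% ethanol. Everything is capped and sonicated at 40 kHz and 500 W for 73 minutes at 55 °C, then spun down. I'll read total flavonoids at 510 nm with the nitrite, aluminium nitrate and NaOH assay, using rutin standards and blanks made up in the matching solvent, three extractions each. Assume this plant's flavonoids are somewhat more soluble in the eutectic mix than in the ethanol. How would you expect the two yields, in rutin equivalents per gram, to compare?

I'd expect the eutectic mix to give the higher yield, since it dissolves these flavonoids better and the material, solvent ratio and treatment are the same. The 30% water and 55 °C bring its viscosity down considerably, and your solvent-matched standards and blanks put both readings on a comparable scale.

What could undo that is powder too coarse for the solvent to penetrate, which would penalize the thicker liquid more. But 60 mesh means particles no larger than about 250 µm, so the centre is at most about 125 µm from the surface. With a rough diffusion coefficient of 10⁻¹¹ to 10⁻¹⁰ m²/s in wetted tissue, most of the extraction takes from under a minute to around ten minutes. You're allowing 73, with ultrasound helping, and both sets share the same powder, so there's no reason to grind finer.

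The straightforward expectation holds. Glycerol and levulinic acid should give somewhat more rutin equivalents per gram, with a modest margin because 75% ethanol is already a good extractant at 20 mL per gram.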